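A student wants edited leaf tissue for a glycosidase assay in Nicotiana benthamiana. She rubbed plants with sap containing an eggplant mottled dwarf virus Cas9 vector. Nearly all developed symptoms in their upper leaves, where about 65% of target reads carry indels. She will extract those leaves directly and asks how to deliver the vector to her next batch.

Leaf editing equals the fraction of cells reached multiplied by the fraction of target copies edited within them. In tobacco, rubbing leaves the first factor near zero, which justifies using tobacco as a rootstock beneath an inoculated N. benthamiana scion. Here the target is N. benthamiana itself. Since the product is 0.65 and neither factor exceeds one, rubbing already reaches roughly two-thirds of cells or more. There is no entry barrier for a graft to bypass. She should repeat direct inoculation under containment and measure indel reads over total reads as usual.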